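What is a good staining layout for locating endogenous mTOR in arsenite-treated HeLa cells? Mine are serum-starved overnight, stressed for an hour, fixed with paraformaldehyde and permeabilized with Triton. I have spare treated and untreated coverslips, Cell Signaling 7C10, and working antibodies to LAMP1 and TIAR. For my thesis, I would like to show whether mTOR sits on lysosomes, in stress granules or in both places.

Most people would co-stain 7C10 with both markers, but that antibody reveals lysosomal mTOR and can miss the granule pool entirely. Use two identically treated coverslips per condition. Give one 7C10 plus LAMP1, and the other a granule-detecting mTOR antibody, such as Santa Cruz sc-1549-R, plus TIAR. Keep them apart because both mTOR antibodies are rabbit. Score each as signal within its marker relative to nearby cytoplasm, without comparing brightness between antibodies. This selectivity rests on qualitative evidence, so verify both stains by mTOR knockdown, particularly in granules.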